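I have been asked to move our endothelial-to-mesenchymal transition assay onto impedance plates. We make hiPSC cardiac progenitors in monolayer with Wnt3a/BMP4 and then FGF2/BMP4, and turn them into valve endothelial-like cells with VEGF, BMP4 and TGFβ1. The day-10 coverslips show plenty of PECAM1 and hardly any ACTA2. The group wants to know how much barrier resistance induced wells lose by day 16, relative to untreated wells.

My reference trace needs cells that stay endothelial, and those coverslips cannot promise that. Cells specified with BMP4 and TGFβ1 can turn mesenchymal unprompted by day 16, narrowing the gap I am measuring. I will rederive them in E6 with 100 ng/mL VEGF alone from day 4 to day 10, then keep untreated wells on that dose, which should hold them largely stable. Labs differ in their results and in when drift begins, so I will stain untreated sister wells for PECAM1, nuclear NFATC1 and ACTA2 on day 16 before trusting any trace.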